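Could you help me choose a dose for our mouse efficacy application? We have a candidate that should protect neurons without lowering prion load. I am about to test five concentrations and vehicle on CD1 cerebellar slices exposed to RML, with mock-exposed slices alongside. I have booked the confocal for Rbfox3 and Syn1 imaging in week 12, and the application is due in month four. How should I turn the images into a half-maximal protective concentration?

Move the imaging and the application first, because week 12 will probably offer no damage to prevent. Wild-type slices roughly follow the mouse's timetable. Prion load levels off around week 11, but neuronal and synaptic loss appears only around week 20. An early, flat dose curve could make you discard a useful compound.

Harvest every 28 days through day 168, your primary comparison, and put most replicates on days 140 and 168. Good cultures last that long, but prepare a backup batch. Allow 72 mL of dosed medium per insert, plus overage.

Measure stained area in granule layer projections, averaging three fields per slice. Confirm that infected vehicle slices have lost signal against age-matched mocks. If they have not, the run is inconclusive. Otherwise, calculate protection at each concentration as (treated − infected vehicle)/(mock − infected vehicle), and fit that against log concentration. You will still need drug exposure data to choose a mouse dose.

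The slice timing rests on thin evidence, so shorten it only if your own pilot shows earlier loss.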